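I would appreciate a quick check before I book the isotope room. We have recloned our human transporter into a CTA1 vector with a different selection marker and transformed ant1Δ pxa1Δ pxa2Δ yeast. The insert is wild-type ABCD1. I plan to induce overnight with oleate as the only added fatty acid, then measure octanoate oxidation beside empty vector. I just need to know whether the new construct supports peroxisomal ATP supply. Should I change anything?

Go ahead with your oleate cultures. Oleate causes false negatives with ABCD2 and ABCD3, because the oleoyl-CoA made from it is a good substrate for them and apparently competes with ATP. Those two need ethanol-grown cells. Your insert is ABCD1, which prefers longer chains and is readily detected after ordinary induction.

Give both strains at least 24 hours in selective 0.5% glucose medium, then induce as planned. Wash them into 9 g/L NaCl, without glucose, at an OD600 of 1. Dilute one part into nine parts of buffered saline so that the reaction contains 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate. After an hour in sealed vials at 28°C, stop with perchloric acid and let NaOH absorb the CO₂ overnight. Express labelled CO₂ plus acid-soluble products per unit time and per cell.

A working construct should give roughly three times the vector rate or more. Octanoate activation also uses CoA, so add a peroxisomal ATeam measurement to attribute the increase specifically to ATP.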